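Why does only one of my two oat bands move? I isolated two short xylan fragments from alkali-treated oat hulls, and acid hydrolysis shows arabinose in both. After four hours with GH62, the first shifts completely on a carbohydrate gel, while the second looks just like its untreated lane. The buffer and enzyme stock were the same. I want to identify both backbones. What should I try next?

**Best answer:** The usual move is to add more enzyme and wait overnight, which assumes that a suitable linkage guarantees cleavage. However, arabinose or glucuronic acid on the neighbouring xylose can protect an ordinary arabinose from GH62 through even a long, generous digest.

Give fresh portions of the second fragment GH62, GH51 or buffer alone, keeping your first fragment as an activity control. Compare each with its untreated lane, since branching makes mobility a poor guide to size.

A shift with only GH51 points to crowded arabinose. If neither enzyme works, test for a xylose cap using a GH3 known to remove one, although crowding could hinder that too. Once all side chains are off, match the backbones to linear xylo-oligosaccharides. You will need tandem MS or NMR to say where the branches were and how they were linked.

Few enzymes have been examined this way and labs report mixed results, so check yours on standards with isolated and adjacent arabinoses.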